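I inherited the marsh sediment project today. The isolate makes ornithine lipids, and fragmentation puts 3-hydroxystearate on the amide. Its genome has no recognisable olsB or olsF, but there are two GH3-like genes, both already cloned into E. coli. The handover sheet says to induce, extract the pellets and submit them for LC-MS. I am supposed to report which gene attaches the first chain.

Would I believe a blank pellet? No, because an active adenylating enzyme can make nothing detectable in living E. coli. A shortage of free fatty acid might explain that, though it is unproven. Feeding may not help, since imported acids become acyl-CoA. I'll start with lysates, where I control the substrates.

I also shouldn't order only 3-hydroxystearate. The acid suggested by the finished lipid can give a much fainter signal than a plain one, so palmitate gets its own tubes.

I'll dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes. Each 200 µL reaction will contain that dispersion, 100 µL extract (about 1.5 mg/mL), 50 mM Tris at pH 8, 5 mM ATP, 10 mM MgCl₂ and 1 mM ornithine. That ornithine level is untested, so I may need to titrate it.

After an hour at 30°C, I'll extract by Bligh–Dyer and pool several reactions. Palmitoyl ornithine should appear at [M−H]⁻ 369.312. I'll trust it if empty-vector lysate lacks it and omitting ATP, magnesium or fatty acid sharply reduces it.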